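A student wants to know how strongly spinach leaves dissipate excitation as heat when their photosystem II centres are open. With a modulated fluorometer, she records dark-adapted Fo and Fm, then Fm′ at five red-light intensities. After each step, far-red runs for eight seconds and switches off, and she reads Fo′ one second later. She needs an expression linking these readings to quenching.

Compare Fo with Fo′ directly, using NPQopen = (Fo/Fo′ − 1) × Fm/Fo. Built-in far-red can brighten a fluorometer's measuring beam, inflating readings taken while it shines and concealing quenching. Here it is off before Fo′ is read, so no far-red correction applies.

The expression follows from competition for excitation within photosystem II. First remove the constant photosystem I signal from every reading, measuring it or trying values around 30% of Fo. Leaving it in understates quenching.

Let k be the rate constant for basal losses including fluorescence, p that for photochemistry, and n that for induced quenching with centres open. An unchanged measuring beam gives all readings the same scale factor, A:

Fm = A/k

Fo = A/(k + p)

Fo′ = A/(k + p + n)

Therefore Fo/Fo′ − 1 = n/(k + p). Multiplying by Fm/Fo, which equals (k + p)/k, leaves n/k, the desired NPQ. Omitting that factor makes the answer at least fivefold too small in healthy leaves. The result describes quenching at the moment of reading, since some can relax during reopening.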